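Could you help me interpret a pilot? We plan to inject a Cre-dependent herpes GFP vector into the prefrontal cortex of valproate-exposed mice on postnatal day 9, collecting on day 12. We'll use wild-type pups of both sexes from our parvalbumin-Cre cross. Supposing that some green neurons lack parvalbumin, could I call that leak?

Dismissing cells for lacking a marker is risky after a treatment that suppresses it, since you may discard the very cells that responded. Similarly, selecting axons by their spectrin stain overlooks stretches that an actin-stabilising drug has, for unknown reasons, emptied of spectrin.

In exposed pups carrying the driver, neurons that recently lost parvalbumin can still contain Cre. A fast virus can label them legitimately, and staining for Cre at the injection age shows which are accessible.

That requires a Cre gene, though, and your pups are wild type. Whatever valproate does to their parvalbumin, they have no Cre to retain. So yes, report the GFP as Cre-independent leak, including any in parvalbumin-positive cells.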